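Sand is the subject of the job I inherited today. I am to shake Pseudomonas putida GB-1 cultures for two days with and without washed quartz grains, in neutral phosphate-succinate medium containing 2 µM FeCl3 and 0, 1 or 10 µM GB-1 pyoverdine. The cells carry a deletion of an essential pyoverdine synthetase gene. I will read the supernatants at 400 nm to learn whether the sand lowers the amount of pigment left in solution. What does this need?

What matters most is pairing each sand culture with a sand-free one at the same dose. The iron salt becomes a problem in induction tests, where 2 µM FeCl3 turns on synthesis in wild-type GB-1 controls and masks stimulation by added pigment. My cells lack the synthetase, so they make no pyoverdine however iron reaches them. All of it comes from my pipette. I will keep the ferric chloride, spin down the cultures, subtract the matching zero-dose readings, and report the difference within each pair using ε = 19,000 M⁻¹ cm⁻¹.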